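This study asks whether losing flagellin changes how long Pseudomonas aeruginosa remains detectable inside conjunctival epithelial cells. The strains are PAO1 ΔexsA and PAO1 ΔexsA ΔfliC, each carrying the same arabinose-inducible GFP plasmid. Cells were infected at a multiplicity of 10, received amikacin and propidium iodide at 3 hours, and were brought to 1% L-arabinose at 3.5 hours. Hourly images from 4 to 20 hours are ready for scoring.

We will compare the strains directly under their shared inducible label. That label becomes a concern when a comparison includes bacteria capable of type III secretion, because induction can reduce their secretion and cytoplasmic spread, making them resemble a null mutant. Here both strains lack ExsA, the activator of that system, so neither has secretion to lose. Separate labels are unnecessary, and a secretion-promoter reporter would remain dark in both.

A scorer blinded to strain will identify invaded cells that exclude propidium iodide. Because induction followed amikacin, killed bacteria on the cell surface should not be labeled. Each invaded cell will be followed from its first detectable signal until that signal disappears, the cell takes up propidium iodide, or imaging ends.

The main outcome will be the fraction of tracked cells that remain alive with visible bacteria at each hour. Using invaded cells as the denominator keeps differences in invasion frequency from being read as persistence. Host death will be reported separately. We will estimate the strain difference and its confidence interval with independent infections as replicates.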